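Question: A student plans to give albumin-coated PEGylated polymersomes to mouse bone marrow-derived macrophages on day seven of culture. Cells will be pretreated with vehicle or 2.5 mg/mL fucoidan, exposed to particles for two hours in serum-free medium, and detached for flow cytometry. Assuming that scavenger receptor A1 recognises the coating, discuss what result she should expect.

Model answer: The design infers one pathway's activity from one compound at one dose. If that compound also influences another process feeding the measurement, the result is the balance of the two. For instance, the Notch inhibitor DAPT can also reduce stimulated calcium entry in endothelial cells, so a lost response may be wrongly ascribed to Notch.

Here, receptor blockade should lower fluorescence, but something else may lift it. In the RAW 264.7 macrophage line, without serum, saturating fucoidan enhances uptake of uncoated polymersomes with several different surfaces. The effect is unexplained and the evidence is narrow, so in primary cells it is only a suspicion. If it carries over, she could see a weak fall or none, and wrongly reject the receptor.

She should titrate fucoidan on uncoated and coated particles together, using washed, serum-free cells, and compare background-subtracted fucoidan-to-vehicle ratios. An uncoated ratio above one would reveal enhancement, and would be the reference for reading the coated ratio. A lower coated ratio would then suggest blockade, which she should confirm by receptor knockdown.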